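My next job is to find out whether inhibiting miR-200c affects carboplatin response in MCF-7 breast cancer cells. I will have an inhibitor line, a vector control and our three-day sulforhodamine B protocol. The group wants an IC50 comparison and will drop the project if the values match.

Matching values at three days would be too little reason to drop it. In OVCAR-3, this manipulation gives over tenfold carboplatin resistance at 120 hours with none apparent at 72, even while paclitaxel resistance is showing. That masking isn't established for MCF-7, but checking costs me only a few plates.

I'll run both durations, add lower doses and make sure untreated wells keep growing. At each time I'll normalize each line to its untreated wells and calculate IC50(inhibitor)/IC50(vector). I'll recommend stopping only if the curves overlap at both.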